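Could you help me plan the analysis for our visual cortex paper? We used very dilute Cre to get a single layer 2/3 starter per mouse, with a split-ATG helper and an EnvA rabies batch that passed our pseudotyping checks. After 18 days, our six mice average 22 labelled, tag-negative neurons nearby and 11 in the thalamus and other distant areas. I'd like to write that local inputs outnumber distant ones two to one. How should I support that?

Repeat the injections without Cre in several mice, keeping the batches, doses, coordinates, sampling and 18-day wait. Despite your precautions, leaked TVA can let tracer straight into nearby tag-negative cells, potentially explaining your whole local excess.

Once you have confirmed that these controls have no distant labelling, estimate the ratio as (22 − mean control count)/11. Then take the highest control count off each mouse's local total and divide by its unchanged distant total. Show the raw and control counts too, and say that local inputs predominate only if that stricter ratio stays above one.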